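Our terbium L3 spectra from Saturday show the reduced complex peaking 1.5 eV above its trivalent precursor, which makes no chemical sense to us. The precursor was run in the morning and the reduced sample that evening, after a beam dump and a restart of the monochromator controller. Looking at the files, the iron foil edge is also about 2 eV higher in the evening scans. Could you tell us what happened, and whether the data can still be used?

The monochromator's energy calibration almost certainly shifted at the restart, and the data are very likely usable. The foil's true edge cannot change, so your evening energies read about 2 eV too high. The controller probably lost or reset its angular offset, although thermal settling after the dump can contribute.

Subtracting 2 eV puts the reduced complex about 0.5 eV below its precursor. That is sensible for divalent terbium with the added electron in a largely 5d orbital, where shifts of about 1 eV or less are typical. The familiar 7 to 8 eV shift requires an extra 4f electron.

First plot the foil edge position against time. A single step points to the controller and needs one correction for the evening, while a gradual drift points to warming optics and needs correction scan by scan. Set the first derivative maximum of a morning foil to 7112 eV, align the other foils to it, and apply each shift to the corresponding sample scan before merging and normalizing. If the foils were run separately, interpolate between them, but never across the restart, and drop scans taken during rapid drift.

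An angular error grows with energy, so 2.0 eV at iron becomes about 2.2 eV at terbium, making your shift nearer 0.7 eV. If you see a clean step, it is therefore better to correct in angle, and the beamline scientist can supply the crystal spacing and controller log. Check that the corrected foils overlay across their whole range.

Use the scatter among corrected scans to estimate your uncertainty, which may be a few tenths of an eV. Such a small shift cannot by itself exclude partial oxidation, so support the assignment with optical or magnetic data. If the paper depends on its exact size, rerun the pair back to back with the foil.

If these are tris-cyclopentadienyl complexes, also compare second derivatives with the same grid and light smoothing, a shape check unaffected by the offset. The precursor should show an extra minimum about 2 to 3 eV below its peak, from a shoulder that vanishes on reduction. Its absence at comparable noise supports a mostly divalent sample, while a weakened minimum suggests trivalent contamination.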